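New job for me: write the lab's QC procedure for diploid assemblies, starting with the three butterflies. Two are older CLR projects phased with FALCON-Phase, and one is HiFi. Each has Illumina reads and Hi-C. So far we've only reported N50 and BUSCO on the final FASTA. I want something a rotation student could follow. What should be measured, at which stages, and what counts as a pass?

Build the procedure around Merqury, run at every stage with one Illumina k-mer database per individual. Save results after assembly, purging, phasing, polishing and scaffolding, scoring each haplotype and both together. These are reasonable starting thresholds:

- For reads, require about 40× Illumina from the assembled individual, and estimate genome size and heterozygosity with GenomeScope2.
- Combined k-mer completeness should reach 95%, with no stage losing more than one point. FALCON-Phase can drop unaligned haplotig ends without affecting BUSCO, so compare its input and output for the two CLR projects. If mincing loses much sequence and missing k-mers grow at half depth, rerun with the placement script edited to keep each haplotig's full length.
- Consensus QV should reach 35 for polished CLR, ideally 40, and 50 for HiFi.
- Each haplotype should be within about 10% of the expected size, with Lepidoptera BUSCO above 95% complete and below 2% duplicated, allowing for sex chromosomes.
- Scaffolding should place over 90% of sequence in chromosomes, with no unexplained breaks in the Hi-C map. Report contig and scaffold N50.
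- Screen with FCS-GX or BlobToolKit, and separate mitochondrial and Wolbachia contigs.

Record sex, because female Z and W sequences have half depth and can be wrongly purged. If the Illumina reads came from another butterfly, treat QV and completeness as comparative only. Switch errors are best measured with parental reads, so otherwise label phasing as unverified.

Give the student one script, fixed software versions and a worked HiFi example. Any failure means stopping and bringing you the spectra plots.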